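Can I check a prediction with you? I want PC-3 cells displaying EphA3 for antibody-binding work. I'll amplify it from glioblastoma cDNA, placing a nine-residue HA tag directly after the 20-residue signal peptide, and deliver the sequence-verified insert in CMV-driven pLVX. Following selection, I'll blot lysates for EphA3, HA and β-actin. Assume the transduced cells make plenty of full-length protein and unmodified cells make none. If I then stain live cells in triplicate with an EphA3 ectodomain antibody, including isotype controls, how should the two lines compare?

My first expectation is that the transduced cells stain brightly and the unmodified cells don't. EphA3 is a single-pass membrane receptor, so its ectodomain should be accessible on live cells.

A lysate blot doesn't tell us where the protein is, though, so could the HA tag next to the signal peptide keep it inside? It would have to spoil entry into the ER or upset folding enough to trap nearly all of the receptor. Targeting depends on the signal peptide's hydrophobic core, and cleavage mainly on the small residues just before the cut site. You've kept all of that intact. The tag adds nine residues to the mature N-terminus, ahead of the folded ligand-binding domain, which is a routine place to tag a surface receptor. And with abundant CMV-driven expression, even somewhat less efficient export would leave plenty at the membrane. I don't see a reason for the tag to change the outcome.

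So your prediction holds. Gating on live single cells, you should see unmodified PC-3 overlap its isotype control, while the transduced line shifts clearly above both its own isotype and the unmodified cells in all three replicates. The positive peak may be broad, because a selected pool varies in integration site and copy number, but it should be unmistakably positive for surface EphA3.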